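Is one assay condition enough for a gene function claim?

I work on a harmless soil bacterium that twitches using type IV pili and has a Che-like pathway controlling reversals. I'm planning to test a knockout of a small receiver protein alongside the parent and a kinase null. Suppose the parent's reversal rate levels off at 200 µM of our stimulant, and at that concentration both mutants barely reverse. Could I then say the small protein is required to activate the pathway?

Not from that alone. Matching the null at one dose does not tell you whether signal is too low or too high.

In Myxococcus xanthus, cells with the inhibitory receiver domain of FrzE disabled reverse more than wild type at low stimulus, then stop at doses where wild type reverses readily. Too much output may disable the switch, though a failure to reset is also possible. Your circuit may have no such collapse, or a different threshold, so test for it as follows.

1. Run all three strains at 0, 50, 100 and 200 µM. This is the step that matters most, since extra reversals at low stimulus would show that the protein is not required to produce them.

2. Make sure the cells still travel at every dose. Stalled cells also give low counts.

3. Separate reversals from stick-slip movements. A workable scheme in Myxococcus is to image every 15 seconds, track each cell for at least 10 minutes, and require a pole switch of FrzS-YFP. Use a polarity marker and timing suited to your organism, bearing in mind that very fast or incomplete switches could be missed.

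4. Divide accepted reversals by tracked time and plot the three dose curves together.

5. Build more strains only if the knockout crosses from above the parent to below it, or other evidence suggests that pattern. A hyperactive receptor without stimulant gives an independent test, at just one level of drive. To restore switching, first try deleting a nonessential positive regulator and repeating the series. Rescue would be consistent with excess signaling without establishing it.

If your knockout stays low or climbs to a lower plateau, favor a positive role, unless basal signaling is already high, in which case reduce it and repeat. If it exceeds the parent and never dips below, call the protein an inhibitor over that range. If it starts high and collapses, show the entire curve and drop the claim that it is a required activator.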